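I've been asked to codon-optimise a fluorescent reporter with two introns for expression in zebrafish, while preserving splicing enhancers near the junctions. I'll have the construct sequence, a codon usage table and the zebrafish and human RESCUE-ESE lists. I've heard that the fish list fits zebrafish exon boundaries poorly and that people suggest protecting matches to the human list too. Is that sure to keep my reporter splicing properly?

No, the human list's performance in zebrafish is not established, though it is the first addition to try. The mostly C-rich, A-poor fish list favours amino acids avoided near zebrafish boundaries, whose trends closely match mammalian ones. Yet its motifs may be real enhancers, so I won't discard them.

I'll scan with both lists, preserve both sets of matches near junctions where possible, and concentrate synonymous changes in exon cores. Where the lists rank designs differently, I'll keep both candidates and compare their splicing with the original reporter's by RT-PCR in embryos.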